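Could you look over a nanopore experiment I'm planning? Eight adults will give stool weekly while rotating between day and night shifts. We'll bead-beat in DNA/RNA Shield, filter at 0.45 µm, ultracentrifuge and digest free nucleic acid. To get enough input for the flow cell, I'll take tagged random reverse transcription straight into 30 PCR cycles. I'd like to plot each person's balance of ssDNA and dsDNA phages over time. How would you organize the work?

Your reads will be the end product of several selections. Enrichment determines which particles survive, amplification determines which genomes get copied, and the flow cell samples what is left. A different sequencer cannot undo the earlier steps.

Your amplification is a form of SISPA, and it recovers ssDNA viruses even without second-strand synthesis. With your stool preparation, it can give around 90% Microviridae reads, as can phi29-based MDA. Very few people's samples have been compared directly, and the picture isn't consistent across labs, so find out what happens in yours.

1. Divide extracts from three or four participants into three portions. Leave one unamplified, since everything else is judged against it.

2. Amplify the second by SISPA and the third by MDA. Don't treat matching profiles as confirmation, because both could be distorted. Don't count on an added second-strand step either, as it leaves the genome types in much the same proportions.

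3. Assemble pilot reads and select a Microviridae phage and a dsDNA phage from each person.

4. Design about three short qPCR amplicons along each genome. SISPA coverage is irregular, so one site may be unrepresentative.

5. Assay all portions in replicate against standard curves, diluting the products into range. Average the sites, and divide Microviridae copies by dsDNA phage copies.

6. Divide each product's ratio by the unamplified ratio. Be cautious about rises of twofold or less, since merely making an ssDNA template double-stranded can double its qPCR signal.

7. Save unamplified extract from every weekly sample. Direct libraries are an option if yields permit, but they can miss ssDNA, so qPCR suits your question better.

If neither method clearly lifts the ratio, investigate your enrichment and participants as the source of any dominance. If only MDA does, keep SISPA for sequencing and draw the time courses from unamplified extract. If both do, use the nanopore reads to recover genomes, and plot qPCR measurements of the unamplified samples.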